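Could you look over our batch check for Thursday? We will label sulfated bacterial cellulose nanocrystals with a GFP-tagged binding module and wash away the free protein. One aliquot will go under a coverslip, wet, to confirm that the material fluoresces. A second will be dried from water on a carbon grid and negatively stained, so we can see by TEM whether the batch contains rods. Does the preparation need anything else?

Your preparation is fine. Drying from water shifts these labeled crystals and tends to clump them, which matters when you need to trace a spot in a wet fluorescence image to the same crystal in TEM. That job calls for depositing them in 1% gelatin.

Your two images come from separate aliquots, however, so there are no positions to preserve. A rod that has moved is still recognizable as a rod. Confirm the labeling on the wet mount, and dry and stain the TEM aliquot as you normally would.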